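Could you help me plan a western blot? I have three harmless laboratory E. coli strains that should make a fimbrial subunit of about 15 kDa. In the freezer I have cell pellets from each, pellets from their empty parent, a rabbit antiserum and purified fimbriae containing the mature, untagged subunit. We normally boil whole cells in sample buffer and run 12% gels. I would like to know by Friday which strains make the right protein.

Put a lane of purified fimbriae mixed with parent lysate on your very first gel, and judge band position against that lane. Whole-cell lysate can consistently slow a small protein. The subunit CfaB, for example, can run higher in lysate than it does when purified. If you demand a match to fimbriae alone, you could reject three good strains.

1. Prepare lysates from parent and test strains grown under the same conditions, and load equal cell equivalents.
2. Split the parent lysate. Add purified fimbriae to one portion before the sample buffer, aiming for the band strength you expect from the test strains.
3. Run fimbriae alone, spiked parent, the test lysates and unspiked parent in neighbouring lanes.
4. Measure the gap between the pure and spiked bands. This is the shift caused by lysate. Use repeat runs to set your tolerance for a match.
5. Accept a strain if its band aligns with the spiked band and is absent from the unspiked parent. Tell whoever reads the blot that both bands may sit somewhat above the pure standard, though still near 15 kDa.
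6. If a strain is doubtful, add fimbriae to its own lysate. One stronger band supports a lysate effect, whereas a persistent doublet suggests incomplete processing or degradation. You can also add less and less parent lysate to a fixed amount of standard and see whether the gap shrinks.

Keep to your untagged standard, since a tag can add a couple of kilodaltons that spiking will not remove. Evidence for the slowing is limited to one protein in one laboratory's gel system, and its cause is unknown, so let your spiked lane show whether it happens for you. Finally, the blot establishes only that the subunit is made. Confirm surface display by antibody agglutination or immunogold microscopy.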